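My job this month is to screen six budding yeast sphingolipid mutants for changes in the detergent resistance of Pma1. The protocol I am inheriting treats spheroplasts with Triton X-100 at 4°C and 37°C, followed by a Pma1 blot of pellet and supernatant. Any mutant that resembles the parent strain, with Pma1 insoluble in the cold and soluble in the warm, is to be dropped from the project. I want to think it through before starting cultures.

The rule for dropping mutants worries me. It would catch one whose Pma1 dissolves even in the cold, but miss one whose Pma1 dissolves at, say, 15°C instead of 30°C.

Such hidden differences do occur. Acylated GFP reporters give the same cold and warm results in wild-type and LpBBS2 mutant Lotmaria passim, but at 20°C they are mainly pelleted in the former and soluble in the latter. The mutant's reporters may associate more weakly with rafts, or its smaller cells may offer the detergent less membrane to dissolve. Pma1 is a very different protein, so I need a pilot to see what applies to it.

1. I will grow the parent and mutants together, along with versions expressing cytosolic GFP, and prepare washed spheroplasts identically.
2. I will resuspend aliquots at 10⁷/mL in 150 µL of 1% Triton X-100 in PBS, already at 4°C, 20°C or 37°C, and hold them at that temperature for 10 minutes.
3. I will spin at 1,000 × g for 5 minutes, save the supernatant and resuspend the pellet in 150 µL. The parent's cold sample will show whether that spin recovers Pma1.
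4. I will clear each supernatant at 17,000 × g for 10 minutes at its extraction temperature.
5. I will blot equal volumes of both fractions. GFP should be soluble throughout, and if it pellets I must fix the lysis first.
6. If Pma1 has already dissolved in parent and mutants at 20°C, I will move that extraction down. If it has not begun to dissolve in any, I will move it up.
7. I will then hold the temperature constant and compare pellet-to-soluble ratios across independent cultures.

A reproducible shift will go in my report as altered detergent resistance. I will drop a mutant only once it also matches the parent at the middle temperature.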